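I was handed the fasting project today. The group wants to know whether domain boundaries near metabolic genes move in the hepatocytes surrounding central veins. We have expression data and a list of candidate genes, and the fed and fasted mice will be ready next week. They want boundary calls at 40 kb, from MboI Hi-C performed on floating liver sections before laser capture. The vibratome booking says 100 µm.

The natural first move is to keep those sturdy slices and go easy on the detergent. But MboI digests liver poorly above about 10 µm. Uncut chromatin provides no ends to label and join, so I would have too few real contacts to call boundaries. I need a tenth of the booked thickness, with fixation supplying the strength. A micrococcal nuclease ladder would not change my mind, since that enzyme also works in slices too thick for MboI.

I will fix small blocks in 1% paraformaldehyde at 17°C for 4 h and quench with glycine. Less than 3 h leaves liver too soft, and days in 4% shuts out even micrococcal nuclease. I will use its ladder only to check fixation.

Next I will cut at 8–10 µm in ice-cold PBS, starting at 0.5 mm/s and 0.75 mm amplitude. Lysis takes 20 min on ice in buffer with 0.2% Tween-20. Then come 1.2% SDS for an hour at 65°C, which these sections withstand, and 1% Triton X-100 for 15 min at 37°C. I will digest with MboI overnight at 37°C, fill in with biotin for 2 h at 37°C, and ligate for 8 h at 25°C. Staining and capture come last.

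Because the thickness limit is based on one fixation and one enzyme, I will rehearse on spare liver at several thicknesses. The DNA should drop to a smear with MboI and return to a tight, high band with ligase. After sequencing and deduplication, I will look for roughly two thirds or more valid pairs, about four fifths of them within chromosomes.

For 40 kb, I should budget around 1,500 diploid equivalents per sample. At 6 pg each, that is 9 ng of DNA, or about 3,000 profiles, since the blade leaves partial nuclei.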